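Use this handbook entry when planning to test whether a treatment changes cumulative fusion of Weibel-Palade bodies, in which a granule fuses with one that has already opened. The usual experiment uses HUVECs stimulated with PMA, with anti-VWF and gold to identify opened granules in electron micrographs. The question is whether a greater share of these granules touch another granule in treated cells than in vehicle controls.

Antibody present during secretion can change the number of contacts you count. In PMA-stimulated HUVECs, about a tenth of fused granules normally touch another. Cytochalasin E does not increase that share and anti-VWF increases it a little, but with both you should expect roughly half. Comparing drug with vehicle in antibody-containing medium thus credits one agent with the work of two.

1. Keep anti-VWF out of the medium until the cells are fixed. This is the essential step, because it removes the antibody-dependent increase. Follow it for other drugs too, as a precaution, although the interaction is not confirmed for them.

2. Match pH in all dishes. Medium at pH 5.5 retains VWF and gives a comparable rise without an actin drug.

3. Pretreat and stimulate. For cytochalasin E, add 1 µM for 15 minutes, then maintain it during 10 minutes of 100 ng/ml PMA. Handle vehicle dishes identically so that only the drug differs.

4. Fix, then label external VWF with antibody and 10 nm gold. At this point the label can no longer alter secretion, though it may fail to reveal granules that have emptied.

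5. Examine serial sections, since a partner can lie outside a single section. Divide the number of fused granules touching another granule by the total number of fused granules.

6. If you are checking an increase obtained with antibody in the medium, run treatment and vehicle both with and without 1:500 antibody during stimulation. Label all four after fixation so that detection is comparable.

7. Score blind in at least three independent experiments, to guard against expectation and variation between cultures.

8. Decide from the antibody-free pair. When the rise requires antibody, say so and report the antibody-free estimate. When it remains without antibody, attribute the contacts to the treatment and proceed to live imaging to establish whether the granules merge.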